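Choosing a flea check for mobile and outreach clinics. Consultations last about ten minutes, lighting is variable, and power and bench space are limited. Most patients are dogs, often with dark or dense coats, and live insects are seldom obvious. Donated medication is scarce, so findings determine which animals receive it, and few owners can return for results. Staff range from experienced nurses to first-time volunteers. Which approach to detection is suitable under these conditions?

Use a fine metal flea comb and test the debris on wet white paper. This detects flea faeces when no insects are visible, works on any coat colour and needs no power. In dogs it also tends to catch traces better than microscopy, probably because even a tiny speck spreads into a visible halo.

Comb at the start of the consultation, down to the skin for two to three minutes, concentrating on the rump and tail base, then the groin, inner thighs and neck. Part dense coats in layers, and loosen tangles with a wide comb first. Look for live fleas, then scatter the debris, even if it looks clean, onto labelled white blotting paper on a wipeable clipboard and add three drops of water. Let it dry for ten minutes while you continue, then tap off the debris and read it. Obvious positives show sooner, but have the owner wait the last few minutes before you call a negative. Flea dirt bleeds a reddish brown halo, whereas grit stays discrete. Red soil and scabs can mislead, so avoid wounds and try a pinch of local soil for comparison.

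Count either a live flea or even one clear halo as positive, and repeat doubtful tests once. Dirt can linger after successful treatment, so ask about recent doses. Record negatives as "not detected", because bathing, swimming and grooming remove evidence, and allergic dogs often carry very few fleas. Agree the priorities for medication beforehand: I would put young, pale or heavily infested animals first, then those with typical itchy rump lesions even if the test is negative, then other positives. Where supplies allow, treat housemates too, and never put a canine permethrin product on a cat.

For volunteers, provide a laminated card with photographs of positive and negative results, and have a nurse supervise their first few checks. A cheap head torch makes readings more consistent. Carry several combs, and wash them in soapy water and dry them between animals so that leftover dirt does not cause false positives.

If a coat is too matted or a dog resents combing, rub the rump briskly over a white tray and test what falls. Microscopy picks up a few traces that paper misses, but in your conditions it is worth adding only when you suspect mites.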